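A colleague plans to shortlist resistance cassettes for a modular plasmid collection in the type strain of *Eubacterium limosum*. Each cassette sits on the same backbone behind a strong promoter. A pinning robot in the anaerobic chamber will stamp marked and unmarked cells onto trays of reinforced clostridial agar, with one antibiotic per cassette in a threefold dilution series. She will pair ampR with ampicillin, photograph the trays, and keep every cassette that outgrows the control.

Each photograph records growth on one drug at one dose, so a cassette scores only if some tray falls between the dose that stops unmarked cells and the dose that stops marked ones.

This plan could therefore discard a good marker. In this host, ampR can give no protection on ampicillin agar, yet it selects on carbenicillin at about 15–25 µg/ml. Changing the drug is only half the repair, because a threefold series running from 10 to 30 µg/ml jumps over that range.

She should pour trays of both drugs at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml and incubate them at 37°C. For each drug, she should note the lowest dose that fully inhibits the control and the highest that supports ampR cells. A dose within those limits then needs confirming with equally diluted ampR and empty-vector cultures, followed by fresh transformants, a no-DNA plate and plasmid PCR.

I would approve the screen once the closely spaced carbenicillin trays are added.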